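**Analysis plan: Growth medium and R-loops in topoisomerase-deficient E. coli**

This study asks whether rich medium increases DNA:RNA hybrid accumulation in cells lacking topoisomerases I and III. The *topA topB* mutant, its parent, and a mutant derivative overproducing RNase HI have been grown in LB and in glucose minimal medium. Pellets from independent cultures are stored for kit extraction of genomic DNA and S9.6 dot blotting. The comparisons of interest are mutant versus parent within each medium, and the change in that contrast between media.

**Primary outcome.** For each preparation, hybrid signal will be defined as:

H = intensity after RNase III − intensity after RNase III and RNase H

**Rationale.** Untreated intensity is unsuitable because S9.6 favors hybrids over double-stranded RNA by only about five- to sixfold, and such RNA can persist through a kit's RNase A treatment. Its abundance can peak in the mutant and fall with RNase HI overproduction. Neither replication nor genetic rescue would expose this bias.

**Sample handling.** One extraction protocol, using half the standard RNase A to limit hybrid loss, will apply throughout. Every preparation will supply three aliquots of about 300 ng in RNase III buffer. Two will receive about 2 units of RNase III, and one of those will also receive RNase H. The third will be mock digested. All will undergo three hours at 37°C, phenol/chloroform extraction and ethanol precipitation. Equal quantities, approximately half of each aliquot, will be spotted and probed, with a complete replicate set on each membrane.

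**Acceptance criterion.** Double digests must be close to blank. Failing sets will be repeated with additional enzyme or a longer incubation. Residual intensity will never be attributed to hybrids.

**Comparisons.** All strain and medium contrasts will use H, with the independent culture as the unit of replication. No common parental background will be deducted, because contamination need not be equal across groups. A lower H in the overproducing derivative will count as corroboration. Any sample lacking the paired digests will be listed as S9.6-reactive material and excluded from these contrasts.

**Secondary outcome.** The extent of RNA interference in bacterial preparations is not well established. We will estimate it for each group as mock intensity minus RNase III intensity, without assigning it to a particular RNA species.

**Interpretation.** Differences will be treated as semiquantitative and restricted to hybrids retained through purification. An H near zero will not be taken to rule out infrequent or transient R-loops.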